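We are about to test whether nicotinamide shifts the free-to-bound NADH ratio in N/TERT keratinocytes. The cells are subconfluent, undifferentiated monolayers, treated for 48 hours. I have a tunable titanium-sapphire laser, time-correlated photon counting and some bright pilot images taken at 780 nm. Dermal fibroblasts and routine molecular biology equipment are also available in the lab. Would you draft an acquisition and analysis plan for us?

Blue autofluorescence from keratinocytes comes from keratin as well as NADH, and the balance depends strongly on excitation wavelength. Keratin forms around a fifth of basal cell protein, and its 1.5 ns lifetime lets it pose as bound NADH in a perfectly acceptable fit. Outlining mitochondria will not solve this, since both occupy the same pixels.

1. **Shorten the excitation.** This matters most. Your pilot sits where keratin interference begins its steep ascent, so plan on 720–750 nm with emission collected at about 450–470 nm.

2. **Locate that ascent on your system.** Try 725, 750, 780, 800 and 810 nm on NADH, keratin and the two combined, then on N/TERT cells and your fibroblasts. Keratin is the likely cause if N/TERT lifetimes head toward 1.5 ns while fibroblast lifetimes do not. Commit to one wavelength before the increase.

3. **Fit two components.** Use a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the measured instrument response. Flat residuals do not identify the molecules involved, and you should not expect a third component to pull keratin out.

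4. **Compare mean lifetimes.** Calculate τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) and show its distribution for treated and untreated cultures. It is more reproducible than any one component, although it includes keratin too. Present a₁/a₂ as "apparent free-to-bound," because an unknown keratin fraction k in the slow amplitude scales the true ratio by about (1 − k).

5. **Test keratin directly.** Run a western blot with and without nicotinamide, as altered abundance could look like altered metabolism. If you can, image keratin 5 or 14 knockdowns next to non-targeting controls. A drop in τm would suggest that keratin still contributes at your chosen setting.

Please do not turn that drop into a correction. Removing keratin may also change pH, viscosity or metabolism, so it only tells you to interpret the amplitudes cautiously.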